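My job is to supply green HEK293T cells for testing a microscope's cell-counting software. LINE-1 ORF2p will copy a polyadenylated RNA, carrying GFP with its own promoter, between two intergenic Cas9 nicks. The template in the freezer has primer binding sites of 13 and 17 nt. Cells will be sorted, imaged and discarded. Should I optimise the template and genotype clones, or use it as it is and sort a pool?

Short pairing is all that sets the start of copying here, and an enzyme with its own preferences can overrule that. ORF2p probably starts some copies on the poly(A) tail. With a 13 nt first-strand site, about half of those junctions may be faulty, and for an exact join I'd want about 30 nt.

But that only does harm if something depends on the junction sequence. My cassette needs no genomic promoter or reading frame, and alleles with these errors still express. The software sees a green cell either way. Longer sites wouldn't buy more cells, either, since efficiency is similar at 30 nt and lower at 50.

I'll use the freezer template, sort the green pool and hand it over for imaging.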